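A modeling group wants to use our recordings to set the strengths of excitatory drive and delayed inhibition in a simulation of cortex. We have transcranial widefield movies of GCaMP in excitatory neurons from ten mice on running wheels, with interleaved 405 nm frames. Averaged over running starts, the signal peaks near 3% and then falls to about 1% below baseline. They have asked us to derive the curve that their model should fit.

Begin with what reaches the camera. Fluorescence is F = B × T, where B is fluorophore brightness and T is transmission into and out of the tissue. With baseline F0 and small changes,

(F − F0)/F0 ≈ ΔB/B0 + ΔT/T0.

Only the first term reports calcium. The second follows blood absorption and can reach a few percent. Through intact skull it can rise quickly as running starts, possibly because overlying vessels constrict, and then fall slowly. The model would mistake this for drive followed by inhibition.

Subtracting a scaled 405 nm trace leaves a residual R unless that trace reproduces the transmission change. It need not, since absorption and penetration depend on wavelength.

GFP ignores calcium, so mice matched in preparation, expression, optics and speed yield R alone after identical processing. Therefore, region by region,

target curve ≈ corrected GCaMP − corrected GFP.

Bootstrap animals, then starts within animals, and fit only features clearly distinct from zero. Unequal brightness and background make the amplitudes approximate.

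Glass windows mostly abolish the early artifact, but the inhibition estimate would still need GFP controls. These observations come from one laboratory, so measure R yourself.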